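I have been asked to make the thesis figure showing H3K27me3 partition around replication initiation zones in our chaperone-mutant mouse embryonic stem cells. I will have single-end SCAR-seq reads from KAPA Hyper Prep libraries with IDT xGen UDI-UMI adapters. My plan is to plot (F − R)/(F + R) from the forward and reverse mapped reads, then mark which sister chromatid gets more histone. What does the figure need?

First I need a control of known direction: H4K20me2 in MCM2-2A mouse embryonic stem cells, prepared and processed identically, with no sign correction. Libraries like mine appear to report the complement of the nascent strand, which would silently exchange my leading and lagging labels. The control favours the leading strand, so it should be negative left of initiation zones and positive to the right. If it is mirrored, I'll first try multiplying its scores and mine by −1, once only, and replot it. I'll label the figure when that control points the right way.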